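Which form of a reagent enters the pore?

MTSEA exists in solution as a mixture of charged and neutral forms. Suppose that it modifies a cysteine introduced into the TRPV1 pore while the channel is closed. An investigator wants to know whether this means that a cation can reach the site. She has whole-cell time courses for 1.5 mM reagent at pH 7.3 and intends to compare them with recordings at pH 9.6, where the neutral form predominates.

A modification time constant can have a floor, and millimolar reagent may bring it close to that floor. The relation is τ ≈ τmin × (1 + K/C), with C the active concentration and K the concentration giving half the maximal rate. If C falls from ten times K to K, τ roughly doubles. Anyone expecting proportional slowing could wrongly dismiss the charged form. Correcting for increased thiolate also misleads, because faster chemistry achieves little if cysteine exposure is limiting.

The investigator should therefore add 0.1 mM reagent at each pH. She should alternate reagent and control sweeps, put cysteine in the pipette, and assess inhibition after washout. Measured pH gives the charged fraction through 1/(1 + 10^(pH − 8.5)).

She then plots τ against 1/C for each form without forcing the origin. The better candidate gives one rising line with correctly ranked conditions, which matters because the most dilute point can dominate. The intercept estimates τmin, and slope over intercept estimates K. If neither form fits, she should examine cysteine ionization, hydrolysis and pH-dependent gating.

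The evidence for saturation is narrow and its conformational explanation unproven, so each site needs its own measurements.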